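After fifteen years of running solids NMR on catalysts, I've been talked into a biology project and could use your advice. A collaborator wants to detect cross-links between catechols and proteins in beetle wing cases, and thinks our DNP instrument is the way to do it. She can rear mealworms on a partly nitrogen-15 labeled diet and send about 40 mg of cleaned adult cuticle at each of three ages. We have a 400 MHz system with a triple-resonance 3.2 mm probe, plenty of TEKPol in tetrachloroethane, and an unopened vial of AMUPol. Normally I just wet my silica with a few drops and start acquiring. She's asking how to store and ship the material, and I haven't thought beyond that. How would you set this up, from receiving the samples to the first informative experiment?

Open the AMUPol, since an aqueous matrix suits cuticle better, and make nitrogen-15 CP your first experiment. Ask her to rinse the wing cases well, freeze-dry them and ship them sealed on dry ice, with spare material for practice and an enrichment measurement. Store them dark at −80 °C to limit catechol oxidation.

Cryogrind the cuticle and mix 20 to 25 mg with about 20 µL of 10 mM AMUPol in 60:30:10 glycerol-d8/D2O/H2O, preferably using carbon-13 depleted glycerol. Unlike silica, it needs time to swell, so allow an hour. At 100 K and 8 to 10 kHz, measure enhancement and buildup on cuticle peaks, then recycle at 1.3 times the buildup constant. If only the solvent enhances well, grind finer, this time in the radical solution, and remeasure, since longer soaking may not get the radical into such dense material.

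Compare all three ages, ideally including newly emerged, pale adults, using a 2 to 4 ms contact. Amides will dominate near 120 ppm on the ammonia scale. Look for histidine ring nitrogens around 170 to 200 ppm that grow with age and survive dipolar dephasing, suggesting substitution.

Demonstrating a catechol link takes carbon-nitrogen REDOR or TEDOR, which will be slow with natural abundance carbon and partial nitrogen labeling. Try it in 1D on the oldest sample, but ask now whether she can also feed ring carbon-13 labeled tyrosine, the catechol precursor. That would help more than any spectrometer adjustment.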